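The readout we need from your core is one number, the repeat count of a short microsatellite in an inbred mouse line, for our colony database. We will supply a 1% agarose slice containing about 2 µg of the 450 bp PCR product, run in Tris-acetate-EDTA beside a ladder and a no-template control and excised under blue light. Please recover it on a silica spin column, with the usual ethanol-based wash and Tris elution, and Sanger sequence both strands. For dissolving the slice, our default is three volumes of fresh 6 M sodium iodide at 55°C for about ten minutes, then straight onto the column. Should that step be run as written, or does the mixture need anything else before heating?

The step has to dissolve the agarose, allow enough DNA to bind, and leave the repeat count readable.

Dissolution is well supported. Three volumes of 6 M sodium iodide give about 4.5 M, ample for a 1% slice at 55°C. Borate can interfere with this chemistry, but the gel is run in Tris-acetate. Iodide oxidation could justify adding sulfite to a stored solution, but this one is fresh.

Binding deserves a closer look, because silica prefers a neutral or acidic mixture and the running buffer is mildly alkaline. However, that buffer is diluted fourfold, the chaotrope is concentrated, and 450 bp is comfortably within the range these columns retain. The margin is also large. Two Sanger reactions need roughly 20 to 40 ng altogether, so even 5% recovery from 2 µg would suffice. Acidification or isopropanol might improve the yield, but extra yield would not change the readout.

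The least obvious assumption is that the DNA stays double-stranded. Concentrated chaotrope lowers its melting temperature, so an AT-rich product could partly melt and its repeats could reanneal out of register. That would matter for cloning or a heteroduplex assay. Here, though, melting neither adds nor removes repeat units from a strand, and cycle sequencing denatures the template anyway. Any associated loss on the column falls within the same generous margin.

Residual iodide could inhibit sequencing, but the ethanol wash is there to remove it, and blue light avoids ultraviolet damage. Polymerase stutter arises during amplification, so no dissolving additive would affect it. A short repeat in an inbred line should give one dominant length, with the opposite strand providing a check.

None of these risks calls for an addition. Run the step as written, with three volumes of fresh sodium iodide at 55°C for about ten minutes, and load the dissolved slice straight onto the column.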